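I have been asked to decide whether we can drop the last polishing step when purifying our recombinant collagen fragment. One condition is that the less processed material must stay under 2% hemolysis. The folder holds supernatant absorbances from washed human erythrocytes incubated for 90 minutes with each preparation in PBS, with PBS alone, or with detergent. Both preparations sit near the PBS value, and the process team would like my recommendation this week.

Washed erythrocytes can break down in plain PBS, and dissolved protein can shield them. Our material could therefore be preventing some lysis while causing some, so I cannot approve the change yet.

I will request a repeat that includes bovine serum albumin (BSA) at matching concentration in identical buffer. That absorbance becomes my zero, giving percent hemolysis as 100 × (preparation − BSA) / (detergent − BSA). PBS gets its own line in the report. If the PBS–BSA gap approaches 2% of full lysis, it could conceal our entire allowance.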